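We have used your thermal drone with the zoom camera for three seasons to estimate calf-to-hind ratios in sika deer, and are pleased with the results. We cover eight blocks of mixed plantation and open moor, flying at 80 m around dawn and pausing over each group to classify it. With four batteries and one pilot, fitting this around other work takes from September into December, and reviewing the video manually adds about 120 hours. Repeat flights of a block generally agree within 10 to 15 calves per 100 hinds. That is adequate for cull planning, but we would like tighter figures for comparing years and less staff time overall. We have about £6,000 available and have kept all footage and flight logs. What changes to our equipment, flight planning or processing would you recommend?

I would keep the drone and spend first on compressing the survey into two or three weeks, on the same dates each year. Between September and December, calves become harder to distinguish and culling changes the ratio itself, so timing can masquerade as a year effect. Counted ratios could even rise while calves are dying if mothers join visible groups later than other hinds, though that is uncertain for sika. Aim to finish before the hind cull.

Allow roughly £1,500 for more batteries and field charging, £3,000 for a second pilot or cover for other duties, and the remainder for processing. Fly saved routes, with two or more blocks per morning where practical.

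The biggest time saving should come from classifying during the hover. Take zoom stills, record hinds, calves and unknowns against a waypoint, and review only doubtful groups plus a 10% check. For existing footage, a short script can extract the pauses from your flight logs. Automated detection is worthwhile only if searching video remains the bottleneck, and I would not rely on it for ageing.

Your repeat differences may be largely sampling noise: with 100 hinds and 50 calves, the standard error is around 5 to 9 per 100. Compare years using all blocks pooled, bootstrapping by group, and expect halving the interval to take about four times as many groups.

Before buying anything, use your three seasons to estimate the date effect and see which blocks would repay extra flights. Fit ratio against day of year, year and block, checking that dates vary enough to separate them. Adjust to a common date, repeating with both confidence limits of the slope, before calling a difference between years real.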